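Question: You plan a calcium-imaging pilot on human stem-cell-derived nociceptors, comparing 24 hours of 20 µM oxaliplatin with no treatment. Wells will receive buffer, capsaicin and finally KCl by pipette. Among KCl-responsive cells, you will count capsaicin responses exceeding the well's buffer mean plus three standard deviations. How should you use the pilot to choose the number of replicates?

Model answer: Dead cells will not dilute the percentage, because only KCl-responsive cells enter it. However, the effect size depends on a control procedure being silent, and any activity in a control is deducted from the effect. In gene-silencing screens, a supposedly neutral RNA can itself lower expression, possibly by silencing an unintended gene, making equally suppressive candidates look innocent.

Here the active control is buffer, whose delivery can mechanically excite treated neurons. The inflated cutoff hides capsaicin responders, so the pilot would understate sensitization and suggest too many replicates, or abandoning the experiment.

First fix a boundary, C, above pooled untreated buffer noise but below clear KCl responses. Score each well using min(buffer mean + 3 SD, C), and separately report the percentage whose buffer response exceeds C. Calculate replicate numbers from these capsaicin counts and their variation between independent cultures.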